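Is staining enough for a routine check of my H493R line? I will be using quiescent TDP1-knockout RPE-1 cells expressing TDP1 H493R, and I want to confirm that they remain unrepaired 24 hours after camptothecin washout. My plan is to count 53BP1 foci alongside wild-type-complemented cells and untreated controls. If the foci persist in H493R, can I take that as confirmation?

Yes. For H493R in quiescent RPE-1 cells recovering from camptothecin, foci and neutral comets give the same answer, which is that the damage remains unrepaired.

The time to worry is when you are ranking mutants, or calling a line repaired because its foci have gone. H263A, in the same background, clears most of its foci by 24 hours, but comes out worse than H493R in comets run at double the drug concentration. To compare such variants, you would need both assays on every line under a shared treatment.

Your question is narrower. You are looking for persistent foci in the very variant and setting where physical measurements back up that reading.

Fix cells untreated, at washout and at 24 hours. Keep the imaging settings and counting threshold constant, and score the slides blind. Check that both lines form foci and that the wild-type cells clear them. If H493R stays well above its untreated level, record it as unrepaired and carry on with your experiment without adding comets.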